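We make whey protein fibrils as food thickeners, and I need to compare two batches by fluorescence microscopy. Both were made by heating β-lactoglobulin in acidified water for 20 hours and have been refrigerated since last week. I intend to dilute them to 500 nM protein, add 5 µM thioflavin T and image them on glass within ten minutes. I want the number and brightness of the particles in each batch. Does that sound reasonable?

Yes, go ahead with 5 µM. Thioflavin T becomes a concern when it is present while dilute protein is assembling, because it can change how much aggregate forms. With p53, for instance, 10 µM can be inhibitory, and live imaging calls for starting near 1 µM with a dye-free comparison. Your fibrils formed last week in acidified water and will meet the dye only minutes before imaging. It cannot have influenced their production, so you do not need to test growth at different dye levels.

Filter the dye stock and check its concentration by absorbance. Dilute both batches into the same buffer, mix gently to limit breakage, and allow equal times for staining and settling. Include a blank containing buffer and dye.

Photograph several randomly chosen fields from independent dilutions, holding illumination and exposure fixed and avoiding saturated pixels. Apply one detection threshold throughout, then report particles per unit area and background-corrected brightness. If fibrils overlap, dilute both batches further by the same factor.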